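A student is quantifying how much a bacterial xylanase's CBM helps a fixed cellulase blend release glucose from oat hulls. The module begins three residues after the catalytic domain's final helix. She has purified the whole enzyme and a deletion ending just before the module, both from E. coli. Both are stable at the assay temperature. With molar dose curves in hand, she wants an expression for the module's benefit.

Let D be the molar dose giving equal glucose at a fixed time. Then D(deletion)/D(whole) = [D(deletion)/D(bare domain)] × [D(bare domain)/D(whole)].

The first factor can exceed one when deletion leaves a glycosylated linker dangling. Evidence for that is mixed, so such enzymes need checking with both truncations.

Here, only three residues follow the helix, which is the margin a bare domain should keep for stability anyway. Her deletion already is the bare domain, making that factor one. She should simply report D(deletion)/D(whole), with uncertainty, at several glucose targets.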